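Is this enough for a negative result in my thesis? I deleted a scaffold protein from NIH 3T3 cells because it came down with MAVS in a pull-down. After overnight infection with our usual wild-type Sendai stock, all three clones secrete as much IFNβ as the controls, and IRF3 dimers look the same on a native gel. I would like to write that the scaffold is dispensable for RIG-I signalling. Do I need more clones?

More clones would leave the same gap, because they would all see the same virus. Wild-type Sendai readily detects loss of something essential like MAVS, but it can induce full interferon in cells missing a partial contributor.

Spend the effort on different stimuli. Run your stock beside an established strain defective in the interferon antagonist C or V, keeping dose and harvest time equal. Add wells with Newcastle disease virus and with transfected in vitro-transcribed double-stranded RNA.

Your gel also covers just one branch. For NF-κB, measure IL-6, starting with leftover supernatants, and back up any reduction with a DNA-binding assay. For IRF7, measure non-α4 IFNα transcripts and IFNα protein over time. Sample early, as a transcript deficit can reverse by 24 hours.

If several stimuli reveal a defect that re-expressing the scaffold corrects, it contributes. If everything stays normal, you can argue for dispensability in these cells, allowing for redundancy. Nobody knows how often this masking happens, since it rests on one adaptor, TRAF6, so let the comparison decide.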